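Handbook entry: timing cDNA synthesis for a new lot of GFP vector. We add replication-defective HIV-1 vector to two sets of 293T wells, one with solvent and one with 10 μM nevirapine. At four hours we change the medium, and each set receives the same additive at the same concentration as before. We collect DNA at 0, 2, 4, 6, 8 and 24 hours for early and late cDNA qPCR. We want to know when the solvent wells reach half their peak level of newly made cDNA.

Analyze this as an ordinary time course, counting from vector addition.

A medium change after nevirapine needs special care when it is meant to restart reverse transcription. Synthesis can stay suppressed for hours after a long, high-dose exposure, so recovery must then be measured before the change can serve as time zero. Here the drug is replenished, and the wells being timed never receive it. Nothing depends on a restart, so no recovery experiment is needed.

1. Convert each qPCR result to copies with the standard curve for that amplicon. The early and late assays may amplify with different efficiencies, so their raw cycle numbers are not comparable.
2. Divide by the copies of a cellular reference gene in the same sample. This corrects for differences in the amount of DNA loaded.
3. Inspect the nevirapine wells. They estimate background, including plasmid carried in with the vector. A rising signal suggests synthesis leaking through the block, which is more likely for short, early products.
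4. If those wells show no rise, subtract their value from the solvent value at each harvest. Matching the times matters because the medium change removes some input material. If they do rise, use a heat-inactivated vector control for background, so that you do not subtract real synthesis.
5. Plot corrected early and late copies against hours since vector addition. Early products should appear first, which gives a simple check on the assays and labels.
6. Find half the highest corrected value for each product, and interpolate between the harvests on either side of it on the rising curve. Report those two harvest times as well, since their spacing limits your precision. If the signal is still climbing steeply at eight hours, add harvests before 24 hours to locate the peak.

Enter both half-peak times in the lot record, with the variation among replicates.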